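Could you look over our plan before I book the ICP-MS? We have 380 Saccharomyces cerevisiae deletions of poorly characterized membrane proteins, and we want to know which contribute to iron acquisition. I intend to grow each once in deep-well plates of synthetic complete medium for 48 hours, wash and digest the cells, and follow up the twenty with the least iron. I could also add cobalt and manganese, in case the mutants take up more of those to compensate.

The most useful change is to add molybdenum. In nutrient-sufficient medium, uptake mutants can have normal iron, copper, cobalt, manganese and zinc while Mo rises, so both of your readouts could miss them. That profile comes from one screen, and other labs do see lower iron or copper, so keep those as criteria too.

1. Confirm that your medium supplies enough molybdate to quantify in cells. Pilot fet3, ftr1 and ctr1 deletions and iron-limited wild type against untreated wild type, using your harvest time and washes. Rely on Mo only if it rises, and note whether Fe or Cu falls.

2. Grow four cultures per strain, because single cultures may lose about half your hits. Measure Mo, Fe, Cu, K, Mn, Mg, P, S and Zn, plus Co and Cd if supplied.

3. Normalize for biomass and plate. Calculate Z = (strain value − reference median) / robust standard deviation. Keep any strain with Mo above about 3.5, or Fe or Cu below about −3.5. Adjust the cutoffs using control recovery and the false discovery rate.

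4. Sort the Mo hits provisionally. High Mo alone, or with low Fe or Cu, points first to iron uptake, iron handling or copper supply, since high-affinity iron uptake needs copper. Accompanying low K and Mn suggest mitochondrial dysfunction, the main alternative. Low Mg, P and Co suggest a vacuolar ATPase defect.

5. Test iron status before calling any of these proteins a molybdate or sulfate transporter. Measure growth with an iron chelator and induction of the iron regulon. See whether extra iron or copper restores growth and normal Mo. Check growth on glycerol with and without those supplements, and record spent-medium pH, since acidification might make molybdate stick to cell walls.

Treat the result as a candidate list. Some mitochondrial and general transcription mutants also raise Mo alone, and many iron-related deletions leave it unchanged.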